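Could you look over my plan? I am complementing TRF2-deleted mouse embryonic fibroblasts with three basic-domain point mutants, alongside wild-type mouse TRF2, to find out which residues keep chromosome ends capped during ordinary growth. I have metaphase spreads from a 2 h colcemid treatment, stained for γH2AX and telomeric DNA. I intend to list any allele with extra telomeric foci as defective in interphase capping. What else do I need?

Add untreated interphase nuclei for every allele. Your spreads reflect interphase only if mitotic deprotection still takes about four hours, and a single TRF2 substitution may shorten that wait.

First confirm that deletion raises nuclear telomeric foci and wild-type TRF2 suppresses them. Then subtract the wild-type rescue mean from each mutant mean, keeping nuclei and spreads separate. Extra nuclear foci support an interphase defect, whereas extra foci confined to spreads indicate accelerated mitotic deprotection. The single-substitution evidence comes from human fibroblasts, and mouse alleles can behave differently, so classify each one yourself.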